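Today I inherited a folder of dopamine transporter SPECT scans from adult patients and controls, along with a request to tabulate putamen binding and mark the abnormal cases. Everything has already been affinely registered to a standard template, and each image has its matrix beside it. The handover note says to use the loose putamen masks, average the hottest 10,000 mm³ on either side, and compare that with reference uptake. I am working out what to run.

What catches my eye is a constant sampling volume after purely affine registration. Striata scale as roughly intracranial volume^0.4, so the small heads now have outsized ones. I would be averaging only their brightest centers and overstating binding.

I'll get DET, the absolute native-to-template determinant in millimeter coordinates, and check that small heads score highest. Then I'll average the hottest **round((10,000 mm³ / voxel volume) × DET^0.6)** voxels per side, divide by the reference, and subtract one. That should remove much of the bias. My limits must come from controls reprocessed likewise.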